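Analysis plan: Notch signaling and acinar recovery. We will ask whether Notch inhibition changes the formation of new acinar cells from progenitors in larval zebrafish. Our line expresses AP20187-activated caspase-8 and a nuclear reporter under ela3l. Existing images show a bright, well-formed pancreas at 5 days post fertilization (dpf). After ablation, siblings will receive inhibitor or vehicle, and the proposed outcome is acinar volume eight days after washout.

The primary analysis will include only larvae given 5 µM AP20187 from 7 to 9 dpf. Despite its mature appearance, the tissue proliferates rapidly until about 7 dpf. Earlier dosing would leave roughly a twentieth of it, and an inhibitor effect on that remnant could be misread as an effect on progenitors.

We will sample on days 0, 2, 4, 6 and 8 after washout, each following 48 hours of EdU. Volumes will be divided by those of age-matched, unablated siblings in the same arm.

Completeness will be decided on days 2–4, since day 8 volume can conceal incomplete killing. We will require virtually no reporter-positive nuclei, almost no reporter-positive cells with EdU, and reduced ela3l and trypsin by qPCR. Frequent double labeling will prompt a repeat with a later start, as this window is not a proven optimum.

With vehicle, we expect a lag of about four days before recovery. Carboxypeptidase A staining will locate spared ela3l-negative cells in the pancreatic head. Without permanent lineage tracing, we will call them candidate progenitors.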